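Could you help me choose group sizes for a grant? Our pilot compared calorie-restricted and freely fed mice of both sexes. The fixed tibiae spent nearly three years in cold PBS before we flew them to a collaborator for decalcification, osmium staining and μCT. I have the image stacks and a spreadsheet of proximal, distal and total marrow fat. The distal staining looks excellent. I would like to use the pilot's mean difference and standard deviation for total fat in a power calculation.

Check the bones before using either number. Tibiae with this history can split through the proximal cortex and lose marrow. That lowers proximal and total fat, distorting both your effect size and its spread. Distal fat is spared, so its excellent staining offers no reassurance.

1. With groups concealed, scroll through every stack at a contrast that shows the faint cortex. Mark a bone ruptured if a split wall accompanies missing or escaping marrow.
2. Count ruptures by diet, sex and handling history.
3. Within each sex and diet, compare ruptured with intact bones by region. Expect lower proximal and total values but similar distal ones.
4. From intact bones alone, recalculate the difference in total fat, Δ, and the pooled standard deviation, s, for each sex.
5. For 80% power at a two-sided 5% level, plan roughly 16 × (s/Δ)² mice per group.

A group without intact bones supplies only a lower bound, which cannot support this calculation. Neither storage nor flying is a proven cause, but budget for prompt processing and local scanning as a precaution.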